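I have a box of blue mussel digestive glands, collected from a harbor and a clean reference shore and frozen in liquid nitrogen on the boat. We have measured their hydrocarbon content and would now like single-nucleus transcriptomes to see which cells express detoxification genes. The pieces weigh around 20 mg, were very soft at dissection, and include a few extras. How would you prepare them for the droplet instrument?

Use your extras to test a detergent-free preparation beside the standard Tween-20 one. Frozen shrimp hepatopancreas sheds its nuclei simply by thawing in buffer, leaving them open to detergent damage. Your glands could share that fragility, although this is unproven.

Thaw a piece directly in chilled salt-Tris buffer, snip it for a minute, and pipette for another minute. Filter immediately at 40 µm and then 20 µm to clear debris. Stain both preparations, and keep Tween out if you get plenty of free, smoothly outlined nuclei without it.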